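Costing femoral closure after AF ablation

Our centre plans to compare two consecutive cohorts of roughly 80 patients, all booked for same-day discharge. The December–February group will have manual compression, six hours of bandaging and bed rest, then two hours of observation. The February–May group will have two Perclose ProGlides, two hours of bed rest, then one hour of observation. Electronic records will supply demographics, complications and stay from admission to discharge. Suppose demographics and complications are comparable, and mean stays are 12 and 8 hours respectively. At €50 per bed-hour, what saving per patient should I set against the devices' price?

Manual compression relies on a clot sealing each femoral venous puncture. After AF ablation, with large sheaths and anticoagulation, that seal needs hours of bed rest to become secure. A ProGlide closes the puncture with a suture, giving almost immediate haemostasis and allowing the patient to walk sooner. The economic benefit is the bed time this releases.

On your figures, that is 12 − 8 = 4 hours, which at €50 per hour gives **€200 per patient** to set against the price of both devices. The break-even price is therefore €100 per ProGlide. Across 80 patients, you would release about 320 bed-hours, worth €16,000 before device costs.

The protocols differ by five hours, with eight hours of scheduled recovery against three, but use the four hours actually observed. Admission-to-discharge time also captures device deployment, waiting and discharge delays.

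It is fair to ask whether the saving counts when the shorter stay is written into the protocol. For your purchasing decision it does, because earlier mobilisation is what you are buying the device to allow, and your comparable complication rates give no sign of an offsetting cost. The figure describes the whole closure pathway against your current six-hour bed-rest pathway. Nor are consecutive cohorts a likely explanation for the gap: with similar patients at one centre in adjoining months, background drift is unlikely to remove a third of the stay, and the recovery schedules already account for it.

Enter €200 as the value of bed capacity released, making the net saving per patient €200 minus the price of two ProGlides.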